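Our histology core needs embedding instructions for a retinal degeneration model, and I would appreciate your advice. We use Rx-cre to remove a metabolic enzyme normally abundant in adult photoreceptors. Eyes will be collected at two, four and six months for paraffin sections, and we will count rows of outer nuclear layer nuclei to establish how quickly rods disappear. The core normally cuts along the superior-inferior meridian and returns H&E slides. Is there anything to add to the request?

Yes, ask for a different plane. Rx-cre may remove a gene throughout nasal retina while sparing patches elsewhere. A superior-inferior cut would then cross rods that still make the enzyme, and their persistence could pass for slow or arrested degeneration.

First, stain oriented wholemounts from young mutants for the enzyme, before rods are lost. The nasal bias has been described only qualitatively, in a single colony, so adjust the following instructions if your staining disagrees.

At collection, mark the superior pole before taking each eye out, using a dye that survives processing, and write left or right on the cassette. Request nasotemporal sections through or close to the optic nerve head, with the nasal end identified.

Build your main time course from nasal row counts at fixed distances from the nerve head, using identical positions in age-matched controls. Plot the temporal side as a separate curve.

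Order unstained neighboring slides as well, and label them for the enzyme and a rod marker. Enzyme-positive rods escaped Cre. Only enzyme-negative rods tell you how long the cells last without it.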